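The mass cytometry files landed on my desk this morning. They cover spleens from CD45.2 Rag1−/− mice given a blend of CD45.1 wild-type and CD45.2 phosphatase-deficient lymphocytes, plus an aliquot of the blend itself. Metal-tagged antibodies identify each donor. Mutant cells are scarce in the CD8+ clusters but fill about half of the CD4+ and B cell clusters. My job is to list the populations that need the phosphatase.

Ordinarily I would test each population against its input share, but that also flags differences between the donor strains. Whatever instrument counts them, unmutated CD45.2 CD8+ cells can fall two- to tenfold behind in these hosts while CD4+ and B cells keep pace. I need parallel recipients given CD45.2 wild-type littermate cells with the same competitor. For each lineage, I will take the log2 change in CD45.2/CD45.1 from input and subtract the control mean from the mutant mean. Those recipients will also check this thinly documented bias locally. Meanwhile, CD8+ cells stay off my list.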